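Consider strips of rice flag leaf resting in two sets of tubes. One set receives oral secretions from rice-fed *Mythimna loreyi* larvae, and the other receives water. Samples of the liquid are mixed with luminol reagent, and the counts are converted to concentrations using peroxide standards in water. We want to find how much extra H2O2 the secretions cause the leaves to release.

Taking those concentrations at face value would underestimate the burst or miss it altogether. In the linear range, light is L = q(b + kC), where C is peroxide concentration, b is reagent background, k is sensitivity, and q is the fraction of light the sample permits. Water standards assume q = 1. Crude secretions lower q even at 1:500, so C can rise while L shows no increase.

Dilution raises q but weakens the stimulus that raises C. We therefore need to separate inhibitor from elicitor. The inhibitor behaves as a small molecule, unlikely to yield to heat, while eliciting activity persists among large molecules. Hence we dialyze at a 3.5 kDa cut-off and keep the inside fraction.

Adding 2 µM H2O2 without tissue and subtracting the unspiked reading cancels b. Dividing by the same difference in water cancels k:

q = (spiked sample − unspiked sample) / (spiked water − unspiked water).

Once q approaches one at 1:100, treat strips at that strength and measure at zero, one, three and five hours. The rise beyond water controls estimates the response to the retained elicitors.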